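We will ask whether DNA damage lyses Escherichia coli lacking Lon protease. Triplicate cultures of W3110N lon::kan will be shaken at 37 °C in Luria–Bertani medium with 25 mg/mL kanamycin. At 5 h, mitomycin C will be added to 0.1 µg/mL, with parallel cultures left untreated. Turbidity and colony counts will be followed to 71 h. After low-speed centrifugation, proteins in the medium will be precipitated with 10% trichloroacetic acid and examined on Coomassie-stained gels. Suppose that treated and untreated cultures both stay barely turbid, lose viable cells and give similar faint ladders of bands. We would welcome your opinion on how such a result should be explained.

Mitomycin C should induce SulA, which persists without Lon and blocks division. Treated cells should therefore filament and lose viability while untreated cells grow dense. Failure of both cultures points instead to something they share.

Kanamycin is stated at 25 mg/mL, a thousand times the usual 25 µg/mL and comparable to a stock solution. The resistance enzyme inactivates incoming drug at a finite rate. It protects well at ordinary doses, but is very unlikely to cope with roughly 40 to 50 mM. Surviving drug would cause mistranslation and membrane damage, while this much polycation would also displace the magnesium and calcium that stabilize the outer membrane. These effects would begin at inoculation, five hours before mitomycin C arrives.

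Handling could also contribute bands. Low-speed centrifugation leaves some cells suspended, and trichloroacetic acid precipitates their proteins along with those truly released. With so little biomass, this could supply much of a faint ladder, although it cannot explain poor growth or falling counts. The medium itself contributes mainly small peptides rather than discrete bands.

The likeliest explanation is kanamycin poisoning of both cultures, with the bands coming from the dying inoculum and residual cells. The result says nothing about whether DNA damage lyses the lon mutant. The preparation record should be checked for a unit error, and the experiment run with 25 µg/mL kanamycin or none, since the chromosomal insertion needs no continued selection. Growth should be confirmed before treatment, and supernatants passed through a low-binding 0.2 µm filter before precipitation.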